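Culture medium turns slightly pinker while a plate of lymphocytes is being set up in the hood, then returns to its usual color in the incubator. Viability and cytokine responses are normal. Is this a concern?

No, this is normal. Bicarbonate-buffered medium loses CO2 in room air, so its pH rises a little and the phenol red turns pinker. Back in the incubator, CO2 dissolves again and the color returns. Plates show it quickly because the wells hold little liquid relative to their surface area.

With normal viability and cytokine responses, you can carry on as you are. Keep the medium bottle capped between uses, and if you ever have a much longer setup, handle one plate at a time or include 10 to 25 mM HEPES to limit the drift.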